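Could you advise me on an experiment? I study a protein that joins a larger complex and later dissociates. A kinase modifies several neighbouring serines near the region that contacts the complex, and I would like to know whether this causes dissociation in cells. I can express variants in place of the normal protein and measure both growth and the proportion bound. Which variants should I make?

Most people would substitute alanine throughout and try subsets only after seeing a defect. However, wholesale substitution may weaken the contact, allowing dissociation without phosphorylation and concealing a defect that fewer changes would expose.

Include subsets in your first batch, above all the serines best matching the kinase's motif, plus overlapping pairs of them. Measure these alongside wild type and the fully substituted variant, and pursue whichever stays most bound. Support for this masking is still slim, so if only a subset sticks, compare salt sensitivity to test the explanation.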